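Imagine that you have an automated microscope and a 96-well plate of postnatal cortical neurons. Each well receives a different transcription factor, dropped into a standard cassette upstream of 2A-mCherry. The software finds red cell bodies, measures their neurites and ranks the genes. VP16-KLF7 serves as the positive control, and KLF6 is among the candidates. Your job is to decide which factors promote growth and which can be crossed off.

Now, what does that positive control tell you? It shows that the instrument can detect growth and that one protein tolerates the cassette. It cannot vouch even for a close cousin. KLF6 in this arrangement may keep only about a third of its effect, which is easily lost among the inactive wells. Imaging more fields will not bring the missing activity back.

So change what goes into the well. Express KLF6 with nothing attached, and supply the color from a second plasmid, one part EGFP to four parts KLF6. Give control wells the same amount of DNA, with EBFP replacing KLF6. Check by antibody that green neurons overexpress the factor, and have the software measure their βIII-tubulin. Any other tagged candidate that scores negative also deserves an untagged retest.

Many proteins are perfectly happy with 2A, and this warning rests on limited evidence for one arrangement. You can check your own cassette by dividing the length gained with it by the length gained with the untagged gene. Keep it if the answer is near one.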